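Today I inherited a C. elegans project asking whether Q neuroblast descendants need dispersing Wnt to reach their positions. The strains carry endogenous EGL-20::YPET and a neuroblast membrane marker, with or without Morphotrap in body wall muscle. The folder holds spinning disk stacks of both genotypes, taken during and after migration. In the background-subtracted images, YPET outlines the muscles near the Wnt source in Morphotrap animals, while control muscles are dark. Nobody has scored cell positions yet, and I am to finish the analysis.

Cell positions in a trap strain say something about dispersal only if the trap really binds the ligand in the animal. A compatible tag does not establish that. Muscle Morphotrap fails to collect visible EGL-17::YPET, for example, and normal migration in that strain is uninformative. When a trap stays empty, it makes sense to consider expressing the ligand's own receptor in the bystander tissue.

Here, YPET outlines the muscles near the source, and only when Morphotrap is present. That is the evidence of capture I need. I have no reason to build a receptor sink, so I will do the usual analysis with these strains.

1. I will code the files so that I score without knowing the genotype, and stage each animal by developmental landmarks.
2. In animals old enough to have finished migration, I will record the positions of the Q descendants against fixed anatomical landmarks, keeping the left and right lineages separate because they respond differently to Wnt.
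3. I will define the normal range from the tagged strain without the trap, then compare the fraction of misplaced cells and the direction of the errors between genotypes.
4. To measure how much supply fell, I will use the earlier stacks and quantify background-subtracted YPET within each neuroblast outline in a z-projection. I will include only normally positioned cells at matched stages, since distance from the source affects uptake.
5. I will compare those intensities between genotypes with a Mann–Whitney test.

If the cells receive less Wnt and end up misplaced, I will report that as support for a requirement for dispersing Wnt. If they receive less but arrive normally, I will report that migration tolerates that degree of depletion, since the remainder may suffice. The existing Morphotrap strain is the right tool, and I can start scoring today.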